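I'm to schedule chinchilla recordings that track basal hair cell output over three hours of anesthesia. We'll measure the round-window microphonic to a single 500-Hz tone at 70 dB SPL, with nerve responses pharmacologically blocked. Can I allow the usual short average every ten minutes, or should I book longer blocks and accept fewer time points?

The electrode pools many cells, and pooled signals shrink if their sources oppose one another. That is what makes some two-tone recordings slow. A suppressor beside a 4-kHz probe isolates cells at the traveling-wave peak, whose currents mostly cancel, leaving a residual about 18 dB below the whole microphonic. An octave-higher suppressor samples its own, more basal place, and loses only about 8 dB.

But such cancellation requires phase to change quickly across the cells being recorded. My 500-Hz wave peaks far up the cochlea. The basal cells that dominate this electrode lie under its long tail and move nearly together, so their currents add. I'll book the usual short averages, ten minutes apart.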